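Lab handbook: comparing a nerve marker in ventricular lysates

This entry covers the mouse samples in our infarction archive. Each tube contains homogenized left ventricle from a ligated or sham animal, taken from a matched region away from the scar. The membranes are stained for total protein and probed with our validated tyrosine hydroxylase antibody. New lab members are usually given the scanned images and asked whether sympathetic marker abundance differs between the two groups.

1. Divide each background-subtracted tyrosine hydroxylase band by the total protein in its lane. This corrects for loading and transfer, and it is the right measurement here. Bulk blots mislead when muscle supplies much of the marker, as happens with PGP9.5 (UCHL1), which appears to come mostly from cardiomyocytes even in healthy mouse ventricle. These membranes were probed for tyrosine hydroxylase, which in the ventricle comes chiefly from sympathetic fibers, so proceed normally.
2. Use only exposures within the linear range, because saturation shrinks real differences.
3. Express each value relative to the sham mean on the same membrane, because signal strength varies between blots.
4. Average repeat lanes to give one value per mouse, since animals are the independent units.
5. Compare the groups and give the fold change with its confidence interval, so that readers can judge both size and uncertainty.
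6. Label the result as sympathetic marker abundance. This answers the question asked and allows for changes in the amount of enzyme per fiber.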